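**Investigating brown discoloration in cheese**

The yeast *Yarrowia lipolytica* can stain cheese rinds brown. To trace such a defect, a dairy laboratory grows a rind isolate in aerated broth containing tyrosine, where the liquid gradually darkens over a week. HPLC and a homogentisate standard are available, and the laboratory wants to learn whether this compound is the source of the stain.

Take the sample as soon as the broth shows any brown tint. Free homogentisate can be nearly exhausted while darkening continues, probably because its oxidation products keep polymerizing, so a later sample may falsely appear negative. Remove the cells, add 100 µL of glacial acetic acid per mL, centrifuge again, and freeze at −20°C until HPLC at 290 nm. This timing is drawn mainly from one bacterial strain and may differ in yeast. Check it by sampling around the onset of colour at intervals of 12 h or less before ruling the compound out.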